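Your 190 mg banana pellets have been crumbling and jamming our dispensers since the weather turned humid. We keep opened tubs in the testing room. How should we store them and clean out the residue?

Keep opened pellets in airtight containers somewhere cool and dry, outside the testing room, because they are most likely absorbing moisture and softening. Add a food-safe desiccant sachet, aim for under 50% relative humidity and follow the storage temperature on the label. Take out only a day's supply, and if you refrigerate stock, let it reach room temperature before opening to avoid condensation.

Clean the dispensers before refilling, since sticky residue will catch good pellets too.

- Unplug and empty each one, then brush or vacuum the hopper, disc and chute.
- Wash removable, nonelectrical parts in warm water and mild detergent, as the manual allows, and run a pipe cleaner through the delivery tube.
- Wipe fixed parts with a barely damp cloth and sensors with a dry swab. Avoid oil, which traps dust.
- Rinse washed parts and dry them overnight before reassembly.

Discard pellets that are soft or clumped, and the whole tub if it is musty or mouldy. Gently sieve the rest, and empty the hoppers after each day's testing.

Then run 50 to 100 deliveries from a freshly opened tub. If firm pellets still break, check the disc for wear or misalignment. If jams return only later in the day, use smaller refills or a dehumidifier. If pellets crumble straight from a sealed tub, send us the lot number.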